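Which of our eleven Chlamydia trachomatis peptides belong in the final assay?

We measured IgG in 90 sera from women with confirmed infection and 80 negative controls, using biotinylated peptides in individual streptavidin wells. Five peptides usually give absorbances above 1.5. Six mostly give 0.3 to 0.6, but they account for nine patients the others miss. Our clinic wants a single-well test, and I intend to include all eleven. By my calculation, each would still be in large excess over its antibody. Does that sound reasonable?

Best answer: Those nine patients were detected in wells packed with one peptide, where an IgG can bridge two copies. In an eleven-peptide well, roughly one neighbor in eleven is a match, and antibodies attached by one arm wash off more easily. This explanation is unproven, but pooled signal usually falls below the patient's best individual signal, and antigen excess does not prevent it. Your five strong peptides should cope, whereas the nine extra patients are the likeliest to disappear.

Coat the five at one fifth of the saturating total each. Retest your sera on this pool and on individual peptides, keeping conjugate and substrate constant and subtracting no-peptide blanks. Derive a fresh cutoff from the controls.

Calculate retention as pooled signal divided by best individual signal. If weak reactors retain half, anyone whose best signal is under twice the pool's cutoff is at risk. Admit each remaining peptide only for a net gain in positives at matched specificity.

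Even small pools behave differently between laboratories, so verify your final choice against separate wells using new patients.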